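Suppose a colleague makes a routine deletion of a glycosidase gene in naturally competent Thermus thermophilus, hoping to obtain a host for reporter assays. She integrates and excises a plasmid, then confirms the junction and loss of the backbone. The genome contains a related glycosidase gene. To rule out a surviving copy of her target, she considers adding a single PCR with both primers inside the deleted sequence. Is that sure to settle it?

Most people would begin with her junction and backbone checks, and stop there. A copy elsewhere would then go unnoticed and, if expressed, could add background to the reporter assay. Such retention can occur after integration and excision in naturally competent Bacillus subtilis, though it is thinly documented and unexplained. In Thermus it is a risk rather than an established event.

No, the extra reaction is not sure to settle it, although it is the right thing to try first. A failed PCR looks like absence, while the related gene, parental cells or contaminating DNA can look like retention.

She should choose internal primer sites that the related gene lacks, run parental and template-free controls, and amplify an unrelated locus from the same candidate DNA. Any positive clone needs restreaking and a fresh extraction, and should be discarded if still positive. If no candidate comes up negative, she should sequence the product and then the genome. She should adopt the host only when the internal reaction is blank and all controls work.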